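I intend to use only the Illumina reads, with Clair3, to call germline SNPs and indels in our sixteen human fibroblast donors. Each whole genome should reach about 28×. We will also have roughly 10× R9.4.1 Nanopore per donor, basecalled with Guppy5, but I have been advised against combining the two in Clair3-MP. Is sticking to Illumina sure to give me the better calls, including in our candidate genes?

Adequate short reads can give worse small-variant calls when they are called jointly with shallow, noisy long reads. Near your depths, Clair3-MP has two to three times the error of Illumina-only Clair3. Your plan avoids that entire overall loss.

It doesn't guarantee a win in every gene, and results differ between labs, so confirm the choice on one chromosome. Use a truth sample that the models weren't trained on, sequenced with your chemistry and thinned to 28× Illumina and 10× Nanopore. Run your best caller on each platform separately, and Clair3-MP on both. Score SNPs and indels apart, across the chromosome and within your candidate genes or similar regions. For each category, work out (1 − joint F1)/(1 − best single-platform F1), and draw another subsample if the answer is close to one.

Should you later bring the Nanopore depth up to match the Illumina depth, expect joint calling to overtake Clair3 overall, though not for genome-wide indels. For now, go ahead with Illumina alone, and switch only for categories whose ratio is below one.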